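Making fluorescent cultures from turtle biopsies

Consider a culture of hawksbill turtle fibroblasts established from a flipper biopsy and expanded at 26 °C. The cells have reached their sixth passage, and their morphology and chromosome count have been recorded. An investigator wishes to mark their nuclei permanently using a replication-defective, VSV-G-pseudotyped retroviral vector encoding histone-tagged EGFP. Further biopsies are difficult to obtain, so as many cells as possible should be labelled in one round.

The best temperature for growing a reptile cell need not be the best temperature for transducing it. Sea turtle fibroblasts are transduced inefficiently at 26 °C, yet can withstand a night at 37 °C, when roughly a third may become labelled. A protocol conducted entirely in the usual incubator therefore wastes scarce cells. The presumed cause, still unproven, is that vector enzymes such as integrase require mammalian warmth.

Under biosafety level 2 containment, begin with a six-well plate at about 40% confluence. Cover each well with 2 mL of a 1:1 mixture of filtered supernatant and complete medium containing 4–8 µg/mL polybrene. Hold the plate at 37 °C in humidified 5% CO₂ for 12–20 hours. Exchange the mixture for 2 mL of fresh medium and restore the culture to 26 °C. Examine the nuclei after three days and again after five to seven.

This guidance rests on little evidence, so test an unfamiliar species at 26, 30 and 37 °C first, and recheck growth and karyotype afterwards. Tolerance of overnight warming does not justify permanent culture at 37 °C.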